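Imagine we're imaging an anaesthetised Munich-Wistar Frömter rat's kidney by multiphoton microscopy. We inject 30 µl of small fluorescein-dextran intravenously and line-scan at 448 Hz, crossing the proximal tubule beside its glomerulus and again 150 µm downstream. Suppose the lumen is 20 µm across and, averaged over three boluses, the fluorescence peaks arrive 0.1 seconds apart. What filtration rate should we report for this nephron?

Small dextran passes freely through the glomerular filter and travels with the tubular fluid, so the delay between peaks tells us how long that fluid takes to traverse a known volume. Treating the lumen as a cylinder, we have π × (10 µm)² × 150 µm, or about 47,000 µm³, which is 47 pL. The 0.1 second delay spans about 45 scan lines, so it is well resolved.

We might wonder whether reabsorption between the crossings makes this flow lower than the filtration rate. A rat proximal tubule takes up roughly 2 to 3 nL/min per millimetre, so over 0.15 mm we lose roughly 0.3 to 0.5 nL/min. That is only 1 to 2% of the flow here, less than the effect of misjudging the diameter by half a micrometre. Dextran uptake in a tenth of a second is negligible and would not shift the peak.

Dividing 47 pL by 0.1 seconds gives 0.47 nL/s, so we report a single-nephron filtration rate of about 28 nL/min, a reasonable value for a rat.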